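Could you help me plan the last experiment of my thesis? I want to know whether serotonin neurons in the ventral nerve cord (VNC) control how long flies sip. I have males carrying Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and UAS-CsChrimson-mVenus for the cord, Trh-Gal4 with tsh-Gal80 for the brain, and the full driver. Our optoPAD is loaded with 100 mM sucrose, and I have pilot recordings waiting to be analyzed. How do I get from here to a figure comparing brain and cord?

First find out what your cord genotype labels. This flip-out removes most brain expression, but a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons can remain. The SEL cells sit where known sugar-responsive neurons do, so a simple brain-versus-cord figure could credit the VNC with a brain effect on sucrose feeding.

1. Dissect several males of the exact behavioral genotype and stain for mVenus and serotonin. Count labeled cells in the SEL and PLP clusters specifically. Treat them as present until the images show otherwise.

2. Run all three genotypes together. The tsh-Gal80 and flip-out patterns may share brain cells, so you cannot treat them as two halves of the full driver.

3. Test fed males and males starved for about 24 hours, since an effect may appear in only one state. Deliver two seconds of light on food contact, because VNC serotonin also slows walking. Titrate the intensity, and include unlit siblings and illuminated genetic controls.

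4. Score sip duration and inter-sip intervals separately. For roughly normal data, divide the mean difference by the pooled standard deviation to get Cohen's d. Otherwise use Cliff's delta, P(test > control) − P(test < control).

5. Compare directions across genotypes and states. Even if the flip-out lengthens sips while the other two shorten them, you have not located the effect. A handful of brain cells can act oppositely to the whole population.

6. If imaging confirms the residual cells, label that panel "Trh/tsh neurons (VNC, SEL and PLP)" and name all three groups in your conclusion.

7. To go further, activate SEL cells with a selective driver, or remove the remaining brain expression and retest. Credit the cord only if the effect survives with brain expression verifiably absent.

The SEL cells' identity rests on position alone, and their role in promoting feeding is still a hypothesis. Step 7 lets you test that role.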